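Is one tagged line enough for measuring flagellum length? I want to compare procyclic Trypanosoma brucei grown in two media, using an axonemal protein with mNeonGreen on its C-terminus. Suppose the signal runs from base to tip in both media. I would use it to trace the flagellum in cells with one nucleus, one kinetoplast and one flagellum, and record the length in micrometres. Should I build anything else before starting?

A fluorescence image shows where a fusion is, and that fusion need not have arrived when the untagged protein would. This matters when people compare old and new flagella to work out native assembly times. In procyclic T. brucei, for example, C-terminal tagging disrupts the old-flagellum bias that two ponticulus proteins show with N-terminal tags. A timing claim calls for tagging each end with the same fast-maturing fluorophore.

Your fusion only supplies a line to trace. You are measuring cells with a single flagellum, and the label covers its whole length in both media. The distance from base to tip comes out the same whenever that label arrived.

Calibrate the pixel size, image both cultures with matching settings, and trace each flagellum using a consistent rule for its two ends. Repeat with independent cultures and compare the lengths between media, treating each culture as a replicate. Go ahead with the one C-terminal line.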